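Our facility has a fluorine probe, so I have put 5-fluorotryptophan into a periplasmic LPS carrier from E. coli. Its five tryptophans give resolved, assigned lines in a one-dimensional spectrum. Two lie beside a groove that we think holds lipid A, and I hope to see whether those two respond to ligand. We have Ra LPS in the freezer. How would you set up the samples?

Make up your samples with smooth LPS. Ra lacks the O-antigen that helps LPS spread through water, so the groove could stay mostly vacant whichever nucleus you observe.

Collect a protein-only spectrum, then raise LPS gradually from 0.1 mg/mL to around 0.8 mg/mL, measuring line heights alongside positions. Modest, selective movement without a plateau would support your groove. Stop if all five lines weaken, as micelle binding may cause this at only 0.2–0.5 mg/mL. These amounts are borrowed from limited amide and methyl work, so verify the site with an amide spectrum.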